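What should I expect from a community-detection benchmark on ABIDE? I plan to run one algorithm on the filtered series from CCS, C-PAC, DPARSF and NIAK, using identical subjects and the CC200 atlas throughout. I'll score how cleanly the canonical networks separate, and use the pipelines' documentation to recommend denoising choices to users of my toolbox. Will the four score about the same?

Best answer: People will ask about parcellation, which strongly affects network separation, but you've fixed the atlas.

What you haven't fixed yourself is the preparation of the inputs. A benchmark on inherited files scores what really happened to them, while its recommendations cite what supposedly happened. Where the two part company, the wrong choice gets the credit or the blame.

They part company here. The NIAK series that ABIDE calls filtered are identical to the unfiltered ones, whereas the other three are band-passed. Expect NIAK to show much weaker network contrast, and probably a worse score. However, the available evidence suggests that omitting the filter blurs networks only slightly, so neither the missing filter nor NIAK's denoising can simply be declared responsible.

Separate the contributions. Pull both variants, and compute each subject's maximum absolute difference between them. Confirm which are filtered from the drop in spectral power above 0.1 Hz, using each site's repetition time. Rerun the benchmark with all four unfiltered, or all through one filter of your own, and report the change in the gap. If NIAK's within-network minus between-network correlation stays near zero, check region ordering and alignment. Recommend a denoising step only after varying it alone on the matched data.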